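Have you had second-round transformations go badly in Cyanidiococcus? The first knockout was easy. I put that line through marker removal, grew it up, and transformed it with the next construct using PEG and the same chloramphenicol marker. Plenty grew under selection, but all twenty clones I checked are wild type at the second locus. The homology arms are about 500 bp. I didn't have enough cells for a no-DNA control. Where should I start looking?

I would start with the recycled parent, because my best bet is that it still carries the chloramphenicol marker. If you removed it using HSVtk and ganciclovir, that is especially likely, since ganciclovir barely inhibits marked Cyanidiococcus. Counterselection can also let through cells with an inactivated counterselection gene or a second cassette copy, and even a small resistant minority would take over in round two. Run a PCR inside the resistance gene on the exact stock you transformed, since a PCR across the locus can miss that minority. Also put that stock and wild type into your selection medium, without DNA and at the density you used before.

If only the parent grows, reclone it by limiting dilution and keep a clone that is both PCR negative and chloramphenicol sensitive. If you used ganciclovir, first repeat the removal with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) in chloramphenicol-free medium. The dose may vary by strain, so check that it kills most marked cells in a week and spares wild type, then wait for regrowth at about three weeks. If wild type also grows in chloramphenicol, the selection is failing. Make fresh drug, repeat the kill curve, and use a lower inoculum, with a second passage under selection before cloning.

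If neither grows, your clones are probably real transformants with the marker in the wrong place. Test a few for the resistance gene and recheck the first locus, since any promoter, terminator or repeat left there can provide homology for the new cassette. If it landed there, remove the shared sequence from the donor. Otherwise suspect integration elsewhere or plasmid carryover, and use a purified linear PCR product with the template removed by DpnI. Arms of 500 bp are normally workable, so I would extend them to about 1 kb only after these checks. Test both integration junctions too, as a wild-type band can hide correct cells in a mixed clone.

Should a clean parent and sound selection still give only wild type, the second gene may be essential, or required in your first knockout. Transforming wild type alongside helps separate these, and a conditional knockdown is the fallback. Next time, reserve cells for the no-DNA control even if it means a smaller transformation.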